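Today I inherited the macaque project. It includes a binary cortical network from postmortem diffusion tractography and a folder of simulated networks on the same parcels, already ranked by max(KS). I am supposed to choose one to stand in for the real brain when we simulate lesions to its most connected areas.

I need the hubs in the right places, and this ranking may not deliver that. In humans, the score punishes moving short edges more, while moving long edges displaces hubs more. That is not established for macaques, so I will check. I will swap edges for absent ones of similar length, shortest-first, longest-first and randomly, about 30 runs each, tracking the KS components and degree correlation. Then I will judge candidates by degree rank correlation and the share of real long edges recovered, rescaling the human length cutoffs for this smaller brain.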